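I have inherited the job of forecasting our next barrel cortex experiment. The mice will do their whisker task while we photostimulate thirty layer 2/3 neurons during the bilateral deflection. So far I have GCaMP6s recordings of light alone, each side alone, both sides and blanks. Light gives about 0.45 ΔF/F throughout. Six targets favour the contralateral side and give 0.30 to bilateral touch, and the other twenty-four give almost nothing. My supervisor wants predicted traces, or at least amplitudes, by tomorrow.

Touch suppresses photostimulated cells selectively, with the net loss landing on untuned and ipsilateral-preferring neurons. Cells that it drives well come out near the sum of their two responses. So I must resist shaving something off all thirty for inhibition, because that would put my best six too low by whatever I shaved.

First I should confirm those labels on held-out trials, with ROC areas for side against side and touch against blank. If they hold, my six get 0.45 + 0.30 = 0.75 ΔF/F, in full.

The twenty-four get their sum less roughly 0.1, so 0.45 + 0 − 0.10 = 0.35. I had better warn my supervisor that adding touch should make these cells dimmer than light alone. I will draw two bars, as one average would mostly describe the larger group.

How far do I trust that 0.1? Its support is slim, and it may vary with the light response. Once we have interleaved combined trials, I will subtract each group's measured response from its sum. I expect a remainder near zero for the six.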